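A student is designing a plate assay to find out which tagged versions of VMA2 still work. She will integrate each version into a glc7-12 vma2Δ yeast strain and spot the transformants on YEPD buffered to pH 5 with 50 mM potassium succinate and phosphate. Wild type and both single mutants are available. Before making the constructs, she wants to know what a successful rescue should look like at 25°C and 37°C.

A working VMA2 construct effectively turns the double mutant into a glc7-12 single mutant. The signal for rescue is therefore the growth of glc7-12 minus the growth of the double mutant, both on the assay medium.

It is tempting to set both terms to zero at 37°C, since GLC7 is essential and the allele is temperature sensitive. However, pH 5 YEPD suppresses glc7-12, as it does rsp5-1, so the first term is clearly positive. Either allele combined with a vma deletion grows very poorly there, so the second term stays small.

It follows that a working construct should restore clear growth at 37°C, and those transformants should not be discarded as revertants. At 25°C, the double mutant already resembles vma2Δ, so expect less contrast.

The suppression is known only qualitatively. Confirm it first by spotting glc7-12 and wild type on buffered and unbuffered YEPD at both temperatures. Then score each construct against glc7-12 and the untransformed double mutant on one pH 5 plate. Verify rescue by growth at pH 7.5 and 25°C.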